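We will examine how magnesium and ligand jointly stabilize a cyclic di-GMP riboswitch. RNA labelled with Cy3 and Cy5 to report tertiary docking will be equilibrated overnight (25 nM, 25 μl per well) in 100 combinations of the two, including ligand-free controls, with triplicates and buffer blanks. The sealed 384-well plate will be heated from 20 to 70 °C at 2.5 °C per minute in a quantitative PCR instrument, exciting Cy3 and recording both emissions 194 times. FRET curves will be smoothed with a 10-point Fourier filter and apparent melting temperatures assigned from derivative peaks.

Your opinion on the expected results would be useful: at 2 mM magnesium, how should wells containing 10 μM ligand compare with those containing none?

Your wells each contain about 0.6 pmol of RNA, so optical noise is worth considering. However, 25 nM dye is within a qPCR instrument's useful range, and you have blanks and two emission channels. Noise would have to move derivative peaks by several degrees to hide the expected effect, which is unlikely for a clear docking transition. Your smoothing spans only about 2.6 °C and should preserve it.

Cyclic di-GMP also binds and dissociates slowly. Overnight incubation takes care of initial binding, but heating at 2.5 °C per minute may outrun dissociation and push the bound RNA's transition above its equilibrium value. That would reinforce the expected shift, and matters mainly if you convert apparent melting temperatures into binding energies.

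At 2 mM magnesium, 10 μM ligand is a 400-fold excess over RNA and should saturate the aptamer, stabilizing its docked state. Expect those wells to start at higher FRET, assuming docking brings your dyes together, and to lose it at a clearly higher apparent melting temperature, roughly several degrees or more. Ligand-free wells should be less docked and show an earlier, weaker or broader transition. If that gives no distinct peak, compare the curves directly.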